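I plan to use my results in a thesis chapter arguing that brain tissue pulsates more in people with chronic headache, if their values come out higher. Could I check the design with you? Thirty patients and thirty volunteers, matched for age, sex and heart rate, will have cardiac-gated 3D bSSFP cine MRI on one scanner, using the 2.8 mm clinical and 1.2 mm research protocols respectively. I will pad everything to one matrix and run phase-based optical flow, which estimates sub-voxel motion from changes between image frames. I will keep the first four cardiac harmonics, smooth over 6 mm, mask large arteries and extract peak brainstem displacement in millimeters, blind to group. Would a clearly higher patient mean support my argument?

Brainstem displacement over a heartbeat is only about 0.1 to 0.2 mm, so a 20% group difference would be around 0.03 mm. If individuals vary by 25 to 30%, thirty per group gives a standard error near 7% for the difference, enough to detect a sizable effect. Keeping four harmonics should also be fine, because it retains motion up to roughly 5 Hz, covering most of the pulse, and your groups have matched heart rates. Arterial masking and blinding deal reasonably with vessel signal and subjective choices.

The two protocols are harder to dismiss. A 0.15 mm movement is about a twentieth of a patient voxel but an eighth of a volunteer voxel, and if the voxels are isotropic, their volumes differ about thirteenfold. Optical flow infers movement from edges and texture, which those scans capture differently. A brainstem 20 mm wide spans seven voxels in one group and seventeen in the other, so patients' estimates will include more signal from surrounding cerebrospinal fluid, which moves at centimeters per second against roughly a millimeter or two per second for tissue. Even slight contamination could rival your 0.03 mm effect. Coarse sampling can also flatten real motion, while noise in finer images can inflate peaks, so you cannot assume the bias works against your hypothesis.

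Padding matches matrix size without restoring missing detail, and smoothing over 6 mm cannot undo errors already made in estimating motion. Since every patient has one protocol and every volunteer the other, statistical adjustment cannot separate headache from acquisition either.

As designed, a clearly higher patient mean would not support your argument. I am confident of that, although unsure of the direction and size of the bias. Scan both groups with the same protocol, preferably 1.2 mm, or give the volunteers the identical 2.8 mm sequence if the clinical scans are fixed. A higher mean would then support an association between chronic headache and greater measured brainstem pulsation.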